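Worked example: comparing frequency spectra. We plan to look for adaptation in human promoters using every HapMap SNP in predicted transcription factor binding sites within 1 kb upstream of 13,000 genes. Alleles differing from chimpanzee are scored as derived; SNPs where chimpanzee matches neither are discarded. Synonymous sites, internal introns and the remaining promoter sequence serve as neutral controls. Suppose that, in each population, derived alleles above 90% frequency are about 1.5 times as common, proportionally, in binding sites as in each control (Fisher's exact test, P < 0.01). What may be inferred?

The comparison depends on errors affecting binding sites and controls similarly, so I would first consider misassigned ancestry. If chimpanzee independently acquired the rare human allele, especially at a methylated CpG, the common ancestral allele would be scored as derived. Discarding SNPs where chimpanzee matches neither allele misses this, and GC-rich motifs might suffer disproportionately.

How much error would it take? If roughly 4% of control SNPs lie above 90% and 30% below 10%, a 1.5-fold excess requires flipping about an extra 7% of the rare class. That approaches the error expected if nearly every binding-site SNP were a methylated CpG. Yet promoter CpGs are largely unmethylated, while synonymous sites are rich in methylated ones. The imbalance probably works against your result.

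HapMap discovery effort and GC-biased gene conversion also vary between regions. However, the remaining promoter sequence shares the sites' discovery history and recombination environment, and the excess holds against it too.

You can reasonably infer a class-wide excess of high-frequency derived alleles, supporting positive selection on some binding-site variants. It does not identify which sites were selected or how many, and populations sharing ancestry are not independent confirmations. I would expect the excess to survive excluding CpG SNPs.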